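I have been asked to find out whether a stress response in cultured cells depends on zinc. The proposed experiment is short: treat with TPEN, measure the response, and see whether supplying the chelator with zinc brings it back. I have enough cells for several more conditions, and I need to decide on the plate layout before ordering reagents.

What would recovery actually tell me? TPEN binds more than zinc. In copper-loaded fibroblasts, a few hours of treatment takes out about a third of the copper and two thirds of the manganese, along with half the zinc. In aerated, zinc-free buffer it even strips Cu(I) from a strong synthetic ligand, because oxygen locks the copper up as Cu(II)-TPEN. Zinc preloading blocks that capture over minutes, presumably by dissociating slowly. I could therefore get a perfect rescue with a response that depends on copper.

My cells may lose copper too, so the main thing I need is a way to remove it selectively. I will first try four conditions: vehicle, TPEN, the membrane-permeant Cu(I) chelator PSP-2, and PSP-2 preloaded with equimolar Cu(I). I will start with 10 µM chelator for five hours. In copper-loaded fibroblasts, that much PSP-2 roughly halves copper and leaves zinc, iron and manganese alone. Zinc-loaded TPEN can stay as a fifth condition, to tell me whether the chelator has to be empty to work.

Next, I need viability for every condition, including loaded PSP-2, which might harm cells itself. I will also save matched pellets for inductively coupled plasma mass spectrometry, remembering that it reports total metal and not the mobile fraction.

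Then I can read the plate. If free PSP-2 reproduces the TPEN effect and its loaded form is inactive and nontoxic, I follow copper, although zinc could still participate. If PSP-2 has no effect and copper has not fallen, I adjust the treatment and repeat. If copper has fallen without changing the response, I check manganese and look for separate evidence by manipulating a zinc transporter.

I will order PSP-2 with the TPEN, and keep zinc out of the conclusion until those checks support it.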